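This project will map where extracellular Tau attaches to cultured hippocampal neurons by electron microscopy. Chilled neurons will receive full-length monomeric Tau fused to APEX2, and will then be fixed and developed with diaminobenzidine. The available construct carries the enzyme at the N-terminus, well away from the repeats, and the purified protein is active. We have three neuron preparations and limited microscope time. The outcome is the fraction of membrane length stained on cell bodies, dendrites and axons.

Move APEX2 to Tau's C-terminus, and compare the two orientations on a cell line before committing any neurons. At the N-terminus, this roughly 27 kDa enzyme can abolish surface binding even with the repeats untouched. The likely cause is that it hides a membrane-binding region at that end. The existing probe could therefore yield unstained membranes on neurons that bind native Tau well, and neither a longer linker nor more protein can be counted on to fix that.

The work will proceed in this order.

1. We will purify both fusions and unfused APEX2, and confirm that each is active.
2. Neuroblastoma cells will receive each protein at 50, 100, 200 and 400 nM in serum-free medium for 30 minutes at 4 °C, followed by cold washes.
3. Lysates will be immunoblotted for APEX2 beside the inputs. Net binding at each concentration will be the fusion signal minus the unfused enzyme signal.
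4. A fusion will qualify for microscopy only if its net binding climbs with concentration. If just one fails, we will suspect its tag position. If both fail, we will test untagged Tau before deciding that the cells have no binding sites.
5. Neurons will receive the qualifying fusion or unfused enzyme at matched molarity, with identical fixation and development.
6. A blinded observer will divide stained membrane length by total membrane length in each compartment. We will subtract the corresponding enzyme-only fraction and treat each neuron preparation as one replicate.
7. We will check the distribution by surface immunolabeling of neurons given enzyme-free Tau, alongside neurons given no Tau.

The evidence for the orientation effect is limited to one tag, full-length monomer and one cell line, and masking has not been demonstrated directly. Any extension to fibrils will need its own comparison.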